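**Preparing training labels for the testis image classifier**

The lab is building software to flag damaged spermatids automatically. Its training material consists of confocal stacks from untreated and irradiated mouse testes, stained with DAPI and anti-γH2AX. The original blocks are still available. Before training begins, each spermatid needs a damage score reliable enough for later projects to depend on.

1. Recut and include an acrosome marker, because anti-γH2AX might bind acrosomes and the classifier would learn that error. This binding is unproven, and round-spermatid findings vary between laboratories.
2. Look for overlap plane by plane at each stage. Omitting the primary removes cross-reaction too, while sex bodies demonstrate only target recognition.
3. Where signals coincide, label from the DAPI region minus the blur-expanded acrosome. Elsewhere, keep whole nuclei to preserve real signal.
4. Judge elongating cells against controls of the same step, because remodeling produces authentic γH2AX.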